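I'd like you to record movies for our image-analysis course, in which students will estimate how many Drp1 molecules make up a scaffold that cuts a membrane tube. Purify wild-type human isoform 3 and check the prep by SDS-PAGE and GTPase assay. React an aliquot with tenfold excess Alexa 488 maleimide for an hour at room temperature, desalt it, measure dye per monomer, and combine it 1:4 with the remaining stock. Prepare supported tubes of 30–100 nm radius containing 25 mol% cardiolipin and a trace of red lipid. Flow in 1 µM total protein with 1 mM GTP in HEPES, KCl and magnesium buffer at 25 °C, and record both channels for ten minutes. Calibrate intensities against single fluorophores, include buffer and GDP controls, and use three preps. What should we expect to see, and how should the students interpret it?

With 25 mol% cardiolipin and GTP, I expect green Drp1 puncta to form, the red signal to dim beneath them as tubes constrict, and some tubes to snap within seconds to minutes, probably favoring the thinner ones. GDP should allow binding with little cutting, while buffer alone will reveal breakage from flow or light.

Students would divide a punctum's intensity just before scission by the single-fluorophore intensity, the dyes per monomer and the labeled fraction of one fifth. That assumes labeled protein enters scaffolds as readily as unlabeled protein. Wild-type Drp1 has several native cysteines, and tenfold maleimide for an hour could modify enough of them to impair assembly or activity, though labs report mixed results on whether such labeling harms Drp1. My gel and GTPase assay both precede that reaction.

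If the labeled molecules mostly stay in solution or aggregate, the 0.8 µM untouched protein could still cut tubes. The movies would look right, but scaffolds would contain less than one fifth labeled protein, and students would undercount. I cannot say how large that bias would be, but three preps would simply repeat it, and dye per monomer describes only the stock. Leftover free dye worries me less after desalting, and bleaching can be estimated from the calibration recordings.

Before recording the course set, I will run the labeled aliquot alone against unlabeled stock at 1 µM with GTP, comparing constriction and time to scission in the red channel. If they behave similarly, I will use the 1:4 mixture. If the labeled protein lags, I will reduce the dye excess and reaction time until it matches. Students can then report a distribution, plausibly spanning tens to a few hundred monomers, as the amount of Drp1 present at scission, which may exceed the minimum needed to cut.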